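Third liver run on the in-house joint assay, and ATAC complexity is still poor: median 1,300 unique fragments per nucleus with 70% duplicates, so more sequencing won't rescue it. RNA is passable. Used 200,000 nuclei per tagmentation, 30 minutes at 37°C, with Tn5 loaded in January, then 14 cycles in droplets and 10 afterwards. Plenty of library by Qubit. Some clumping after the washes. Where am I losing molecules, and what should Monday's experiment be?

You're most likely losing molecules at tagmentation, with too little active Tn5 per nucleus. The January batch may have faded, and 200,000 nuclei plus liver debris and clumps could overwhelm it. Next I'd suspect poor Tn5 release or gap filling in the drops. Extra PCR recovers neither loss, and Qubit mostly reflects amplification.

On Monday, split one prep into four reactions: January versus freshly loaded Tn5, each with 50,000 and 200,000 nuclei. Keep enzyme amount, volume and incubation constant. Clean the nuclei through iodixanol, wash with 1% BSA and RNase inhibitor, strain and recount. Include a cell line with fresh enzyme.

Take 5,000 nuclei from each into purified bulk ATAC and compare by qPCR, where three cycles earlier means roughly eightfold more template. If fresh enzyme wins, replace the batch. If lower input wins, scale up Tn5 per nucleus. If only the cell line works, revisit liver isolation and permeabilisation.

Also put matched aliquots through your droplet chemistry in tubes. If these lag well behind the purified ones, improve Tn5 release and check for five minutes at 72°C before the first denaturation, with a polymerase that is already active. A hot-start enzyme can silently fail here.

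Sequence the winner shallowly to check complexity, TSS enrichment and mitochondrial fraction before another full run.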